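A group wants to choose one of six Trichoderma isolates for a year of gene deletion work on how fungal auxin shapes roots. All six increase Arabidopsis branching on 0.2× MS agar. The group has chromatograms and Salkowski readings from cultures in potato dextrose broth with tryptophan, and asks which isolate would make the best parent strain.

Most people would pick the highest reading. Consider, though, how that reading arises.

Output of indole-3-acetic acid (IAA) depends on strain, precursor and medium together. A strong broth producer can therefore yield nothing detectable in dilute MS, despite ample tryptophan, while still stimulating branching. It follows that each isolate needs testing in both broth and liquid plant medium. Grow for 48 hours, then give 48 more in fresh medium with or without 10 mM tryptophan, alongside uninoculated controls.

Next, Salkowski colour sums several indoles, so separation is necessary. Extract filtrates at pH 3 with ethyl acetate, concentrate, run on silica, and stain with van Urk and Salkowski reagents (1:3) and heat. Other metabolites travel with IAA, so require the standard's position, its colour, and strengthening with tryptophan.

Finally, a spot does not establish activity. Apply extracts to DR5::GUS auxin reporter seedlings for 24 hours, with solvent and IAA controls.

Choose an isolate that passes in plant medium. If none does, postpone the deletions and analyse co-cultures by mass spectrometry, because trace or root-induced production remains possible.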